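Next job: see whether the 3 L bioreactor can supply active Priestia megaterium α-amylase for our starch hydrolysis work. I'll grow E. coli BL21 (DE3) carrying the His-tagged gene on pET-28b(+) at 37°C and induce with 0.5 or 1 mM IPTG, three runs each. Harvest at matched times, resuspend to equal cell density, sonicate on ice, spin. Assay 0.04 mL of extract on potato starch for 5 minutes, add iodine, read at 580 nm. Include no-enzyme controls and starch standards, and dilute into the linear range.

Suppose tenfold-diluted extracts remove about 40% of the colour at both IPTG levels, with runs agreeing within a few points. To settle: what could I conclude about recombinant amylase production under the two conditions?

With no empty-vector extract in the plan, I first have to ask whose enzyme is removing the colour. E. coli has its own amylases, periplasmic MalS and cytoplasmic AmyA, and sonication would release both. To change my reading, they would have to supply a substantial share of a 40% loss in five minutes, from only 0.04 mL of tenfold-diluted extract. That seems unlikely. MalS depends on induction of the maltose system, AmyA is weakly expressed, and ordinary E. coli lysates digest starch poorly compared with a bacillus amylase driven from a T7 promoter. An empty-vector extract would put a number on the background, but I expect it to be small.

Could the extract bleach the iodine directly? Thiols can, but cellular reductants should be minor at this dilution, provided I haven't put much DTT or mercaptoethanol in the lysis buffer. Could an exhausted assay be hiding a difference between conditions? With about 60% of the colour remaining and the dilution in the linear range, there is room to see more activity.

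So I would conclude that the bioreactor reproducibly supplies active, soluble recombinant amylase, and that 0.5 and 1 mM IPTG give about the same activity per unit of biomass at this harvest time. That is plausible because 0.5 mM is probably already near full induction. The result doesn't measure any enzyme left in the pellet or medium, and yield per litre also depends on harvest density. If those densities are similar, I would use 0.5 mM.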